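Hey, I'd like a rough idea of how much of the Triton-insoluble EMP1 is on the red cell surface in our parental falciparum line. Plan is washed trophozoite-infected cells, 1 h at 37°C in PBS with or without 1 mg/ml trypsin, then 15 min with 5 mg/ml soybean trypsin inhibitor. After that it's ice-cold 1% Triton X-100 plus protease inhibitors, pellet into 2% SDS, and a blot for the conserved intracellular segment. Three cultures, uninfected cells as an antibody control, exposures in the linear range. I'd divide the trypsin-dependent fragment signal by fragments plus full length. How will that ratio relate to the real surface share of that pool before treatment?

Picture an infected cell entering the warm PBS. Its exposed EMP1 starts losing ectodomains within minutes, while the intracellular segments stay anchored at the knobs. The parasite, now without glucose, runs down its energy supply. Any EMP1 delivered during that hour would be cut and counted as surface, but delivery is slow, much of it has already happened by the trophozoite stage, and starvation should slow it further. The starting distribution should largely hold.

Could the cell leak and admit trypsin? An hour in isotonic PBS is usually well tolerated, and trypsin does not cross an intact bilayer. To inflate a true 30% share to 40%, about one infected cell in seven would need its whole internal pool converted into counted fragments. That is unlikely with healthy trophozoites, especially as trypsin inside would tend to destroy the intracellular epitope. Reprobing for SBP1 would check this cheaply. The cell then meets excess inhibitor before cold Triton opens it, so internal EMP1 stays protected.

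On the gel, the short stubs and full-length molecules carry the same epitope, but the roughly 300 kDa protein can transfer less efficiently, nudging your ratio upward. With a transfer suited to large proteins this should be tolerable, and you can check that fragments plus full length roughly match the untreated total.

Your ratio should therefore approximate the pretreatment surface share of the Triton-insoluble pool, well enough for your purpose. Sum the trypsin-dependent fragments, exclude bands shared with uninfected cells, and report it as the trypsin-accessible fraction of that pool.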